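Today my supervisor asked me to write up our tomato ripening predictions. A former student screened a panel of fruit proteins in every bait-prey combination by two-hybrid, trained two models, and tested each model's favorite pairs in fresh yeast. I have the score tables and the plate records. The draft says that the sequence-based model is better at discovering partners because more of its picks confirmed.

Before keeping that sentence, I need to count how many picks paired a protein with itself. Self-pairs are positive far more often than other pairs, so homodimers alone could explain the better confirmation rate. I'll split each model's plate records into self-pairs and different-protein pairs, reporting positives/(positives + negatives) with counts and confidence intervals. If the lead exists only through self-pairs, I'll credit it to homodimer prediction. If few different-protein pairs were tested, partner finding remains unvalidated until we mask the diagonal and training pairs, rerank, and test the new list.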